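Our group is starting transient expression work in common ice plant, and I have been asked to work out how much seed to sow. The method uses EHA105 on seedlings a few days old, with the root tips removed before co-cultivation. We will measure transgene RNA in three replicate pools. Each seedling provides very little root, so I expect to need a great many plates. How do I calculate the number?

Transient expression from EHA105 in young ice plant sits mainly in the cotyledons, with none visible in roots by GUS staining. Base your calculation on cotyledons, then. Root wounding boosts the proportion of positive seedlings, but collecting more root would only give you more tissue that is likely to test negative.

Choose a tissue mass below your RNA column's limit and weigh some spare cotyledon pairs. Each pool needs n = target mass / mass per pair, of which around 0.75n should have expressing cotyledons. That counts seedlings, and many cells within them may express nothing. Sow enough for 3n, plus germination losses and a staining batch.

Infect at three days old, co-cultivate for two days and allow one for recovery. Snip off the cotyledons, blot them and freeze them straight away, then amplify with plant reference, no-RT and plasmid controls.

These expectations have not been widely tested. Give the staining batch intron-containing GUS, stain it whole to confirm the organ, and replace 0.75 with the fraction you see with blue cotyledons.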